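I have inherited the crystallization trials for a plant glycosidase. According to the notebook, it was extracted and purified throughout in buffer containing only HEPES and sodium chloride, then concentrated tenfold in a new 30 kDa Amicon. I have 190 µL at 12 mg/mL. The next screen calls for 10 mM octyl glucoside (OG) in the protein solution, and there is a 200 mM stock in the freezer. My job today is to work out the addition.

Do I need to allow for anything from the spin? That matters when detergent is in the feed. How much then remains depends on the device and the starting concentration, and I could not deduce it from micelle mass and cutoff.

This enzyme, though, has only ever been in HEPES and salt, and the concentrator was new. There was no detergent to accumulate, pass through or travel bound to the protein. The amount present is zero, so this is a simple dilution with no need for a blank spin or detergent assay.

Stock volume = target concentration × sample volume / (stock concentration − target concentration). That gives 10 × 190 / (200 − 10) = 10 µL. As a check, 10 µL of 200 mM stock in a final 200 µL is 10 mM.

The protein drops to 12 × 190 / 200 = 11.4 mg/mL, which I will note on the screen sheet. I will thaw and mix the stock, add it gently to avoid foam, and set up the plates.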